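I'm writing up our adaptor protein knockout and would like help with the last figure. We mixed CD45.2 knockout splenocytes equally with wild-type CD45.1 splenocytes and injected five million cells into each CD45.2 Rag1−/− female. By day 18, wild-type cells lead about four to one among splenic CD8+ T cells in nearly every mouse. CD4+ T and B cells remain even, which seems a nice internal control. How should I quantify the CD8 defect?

Your only wild-type donor is also your only CD45.1 donor. In these hosts, that background can give CD8+ cells a two- to tenfold lead while leaving CD4+ T and B cells even. Your fourfold gap could therefore appear without any knockout, and it could appear in every mouse. Evidence for this bias is limited, so measure it in your colony.

Before finishing the figure, repeat the transfer with a second arm in which wild-type CD45.2 littermates face the same CD45.1 cells. Include both arms in every run, keeping hosts, sex, dose and harvest day identical.

Within each lineage, divide each mouse's final CD45.2/CD45.1 ratio by the injected ratio and take log2. Subtract the littermate mean from the knockout mean, and give a confidence interval with experiment as a block. That difference estimates the gene's effect, provided that gene and background effects multiply.

If a deficit remains, confirm it with the markers reversed. For now, your legend should say that the skew cannot be separated from congenic background.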